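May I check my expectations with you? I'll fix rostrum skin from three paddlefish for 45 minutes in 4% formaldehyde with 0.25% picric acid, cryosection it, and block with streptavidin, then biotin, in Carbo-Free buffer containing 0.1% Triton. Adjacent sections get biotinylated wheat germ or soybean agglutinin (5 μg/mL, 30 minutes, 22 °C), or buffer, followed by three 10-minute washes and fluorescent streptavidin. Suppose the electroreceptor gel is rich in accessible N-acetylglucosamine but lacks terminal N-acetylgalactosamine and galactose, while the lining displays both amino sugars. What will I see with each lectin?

Wheat germ agglutinin binds N-acetylglucosamine, as well as sialic acid, whereas soybean agglutinin prefers terminal N-acetylgalactosamine and binds galactose more weakly. On your assumptions, the gel offers sites only for wheat germ agglutinin, while the lining offers sites for both, provided its N-acetylgalactosamine is terminal and exposed.

The main alternative is that the lectins could stick to the charged gel or fixed tissue independently of sugar recognition. To change the pattern, that retention would have to make soybean staining in the gel approach its specific staining in the lining. This is unlikely at 5 μg/mL for 30 minutes, with a glycoprotein-free blocker, detergent and three long washes. Soybean agglutinin is also not strongly cationic near neutral pH, so an acidic gel should have little attraction for it. Wheat germ agglutinin is more basic and could gain some signal that way, but it would only add to staining already expected there. Preincubation with competing sugars would confirm specificity if you later want to infer composition from the images.

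Endogenous biotin could also make the lining fluoresce regardless of the lectin. Your streptavidin-then-biotin block is in the right order to prevent that, and the buffer sections will reveal any remainder, along with autofluorescence or direct streptavidin binding. After such a short fixation, I would expect these to be faint.

You should see bright gel and a stained lining with wheat germ agglutinin. With soybean agglutinin, the lining should stain while the gel stays at or near the buffer control, giving a fluorescent rim around a dark lumen in cross-section. Buffer sections should be nearly dark. Bright gel in the adjacent wheat germ section will also help show that the dark lumen contains unstained gel and has not simply emptied during processing.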